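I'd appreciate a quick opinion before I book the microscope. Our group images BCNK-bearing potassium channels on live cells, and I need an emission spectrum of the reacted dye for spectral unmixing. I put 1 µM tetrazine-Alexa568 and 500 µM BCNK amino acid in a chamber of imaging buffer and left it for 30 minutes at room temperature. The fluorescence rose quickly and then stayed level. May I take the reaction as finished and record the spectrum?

A trace like yours arises because tetrazine quenches the attached dye, and reaction with BCNK relieves that quenching. Fluorescence climbs until the unreacted dye runs out.

Apparent leveling can mislead when BCNK is part of a protein on a live cell, where a fast phase may end with most sites still empty. Evidence for that differs among laboratories, so check it against a calibrated reference if you later count channels. Your chamber holds free amino acid in buffer, and you can read its plateau as completion.

The arithmetic agrees. With BCNK in excess, the reacted fraction of dye is 1 − exp(−k[BCNK]t). Even a deliberately low k of 100 M⁻¹ s⁻¹ gives a half-time of about 14 seconds, and you waited more than a hundred times that long.

Go ahead and record the spectrum with the excitation and detector settings you use for imaging, staying below saturation. Subtract a blank of buffer plus BCNK, normalize the result, and load it as your unmixing reference.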